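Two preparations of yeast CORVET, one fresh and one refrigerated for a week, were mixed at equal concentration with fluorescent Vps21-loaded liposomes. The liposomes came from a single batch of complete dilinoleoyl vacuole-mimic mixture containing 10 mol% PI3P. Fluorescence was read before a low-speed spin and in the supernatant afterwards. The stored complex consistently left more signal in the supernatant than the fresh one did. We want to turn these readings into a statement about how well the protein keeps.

Let the starting fluorescence be B. If a fraction f of the lipid joins clusters that pellet, the supernatant reads A = B(1 − f). Hence f = 1 − A/B.

Clustering takes both an active tether and a suitable membrane. With yeast CORVET, a small f can therefore mislead when PI3P is well below 10 mol% or the background has been simplified. These liposomes already supply that level in the complete dilinoleoyl mixture, so the ordinary interpretation holds. Compute f for each preparation, compare it with buffer-only and Rab-free controls, and conclude that the stored preparation is less active.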